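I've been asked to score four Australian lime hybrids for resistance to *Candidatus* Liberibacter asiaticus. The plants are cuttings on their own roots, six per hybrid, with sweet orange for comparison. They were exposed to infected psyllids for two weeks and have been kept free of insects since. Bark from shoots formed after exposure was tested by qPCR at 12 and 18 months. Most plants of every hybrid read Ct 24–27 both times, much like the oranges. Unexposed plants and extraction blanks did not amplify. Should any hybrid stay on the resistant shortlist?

A bark signal arises when bacterial DNA is present in the sampled phloem, either because bacteria multiplied in the plant or because they were delivered from elsewhere. The assay cannot distinguish those origins, and it counts dead cells too.

That matters when a scion sits on an infected rootstock or still carries an inoculum graft. The attached tissue can probably keep feeding bacteria into the stem, so even the tip may read strongly positive while the leaves stay negative and the budwood transmits nothing. With such plants I would withhold judgment until I had results from leaves, forced regrowth, and grafts onto healthy sweet orange.

These hybrids, however, are on their own roots, and their only source of bacteria was a brief psyllid exposure a year and a half ago. Nothing attached to them could be topping up the signal. Leftover inoculum could not plausibly give such strong readings, six months apart, in shoots that did not exist during feeding. The bacteria have multiplied in these plants, and I can score the data in the ordinary way.

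1. I'll check the amplification curves and agreement between replicate wells. The clean blanks and unexposed plants already argue against contamination.
2. I'll count Ct up to 34 as positive, 34–36 as suspect, and above 36 as negative. Readings of 24–27 are far from the boundary.
3. I'll tabulate how many plants of each hybrid were positive on both dates, alongside the oranges. An occasional negative plant may simply have escaped inoculation, so it won't rescue a hybrid whose other cuttings are infected.
4. I'll report that all four hybrids support persistent infection and remove them from the resistant shortlist.

There is no reason to hold this decision for two years of transmission testing. How badly the plants will suffer is a separate question, but they are susceptible to infection.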